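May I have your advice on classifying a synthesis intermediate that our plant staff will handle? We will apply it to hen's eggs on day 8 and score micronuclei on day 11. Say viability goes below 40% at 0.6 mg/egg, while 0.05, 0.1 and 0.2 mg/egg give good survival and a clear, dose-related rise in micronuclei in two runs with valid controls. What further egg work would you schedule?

The standard approach is to dose on day 8 up to strong toxicity and accept a reproducible result, and its weakness is that a negative can be false. That concern arises when strong toxicity appears below roughly 1 mg/egg and micronuclei have not increased, as happens with benzo[a]pyrene. One would then establish a new dose range on day 9, treat once, and sample on day 11 before deciding.

Your intermediate would be toxic in that same low range, but its micronucleus counts would already be rising, clearly and in both runs, at doses the embryos survive well. There would be no missed response to look for. Day 8 detects many genotoxins at 1 mg/egg or less, which is why it remains the starting schedule, and low-dose toxicity alone is no reason to change it.

Apply your normal statistical criteria and tabulate viability and micronucleus frequency for each dose beside the controls. On those results, schedule no further egg work and report the intermediate as positive in this test.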